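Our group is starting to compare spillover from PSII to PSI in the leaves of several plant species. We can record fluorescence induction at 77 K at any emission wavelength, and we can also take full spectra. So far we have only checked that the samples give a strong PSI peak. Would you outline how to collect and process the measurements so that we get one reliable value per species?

Let each species' Fv/Fm spectrum choose its detection wavelength. The strong peak includes direct PSII fluorescence, which inflates apparent spillover. Going far to the red also fails, since PSII's extended tail regains importance as PSI emission dies away.

1. Standardise leaves in State 1 with 30 minutes of weak far-red light, and freeze matched replicates.

2. Acquire the Fm spectrum and R = Fv/Fm at 690 nm and every 10 nm through 730–780 nm, using a fresh disc for each induction.

3. Read PSI where R bottoms out. This should be close to 750 nm, but few species have been checked.

4. Determine the residual PSII fraction, γ = (a + bλ)/Fm(λ), through a least-squares fit of R = γR690 + (1 − γ)RI over 730–780 nm. Solve for a, b and PSI's own ratio, RI.

5. Require a reproduced trough, RI below all readings, and 0 ≤ γ ≤ R/R690. Try a slightly curved, declining tail to see how stable γ is.

6. Give each species' result as S = (R/R690 − γ)/(1 − γ), together with the values for γ from 0 to 0.20. Treat species differences cautiously if they hinge on γ.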